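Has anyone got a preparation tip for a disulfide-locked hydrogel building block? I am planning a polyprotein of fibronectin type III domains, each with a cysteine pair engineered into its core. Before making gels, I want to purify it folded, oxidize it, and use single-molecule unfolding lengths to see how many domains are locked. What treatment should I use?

Compare three aliquots first. Buried cysteines in titin I65–I70 resist peroxide alone, and although that isn't established for your domain, it is worth checking.

Incubate overnight at one temperature with nothing, with 0.3% hydrogen peroxide, or with that peroxide plus 1 mM CuCl₂. Omit reductants and chelators, clean up identically, and check mass and aggregation. Count the fraction of shortened steps, pulling hard and long enough to unfold reduced domains and ignoring delayed rearrangements.

If either copper-free aliquot is sufficiently oxidized, skip copper. Otherwise, adopt it if it raises that fraction.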